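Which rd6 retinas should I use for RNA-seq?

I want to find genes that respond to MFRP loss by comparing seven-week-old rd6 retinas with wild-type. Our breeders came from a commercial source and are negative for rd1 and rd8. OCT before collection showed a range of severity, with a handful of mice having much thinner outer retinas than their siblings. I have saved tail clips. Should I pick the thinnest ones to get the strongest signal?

You could end up crediting MFRP with expression changes caused by another mutation wiping out photoreceptors. Bought rd6 lines can carry Pde6b rd10, and homozygotes lack a detectable outer nuclear layer by six weeks. An exon 7 rd1 test won't see it.

First, amplify exon 13 from your founders and tail clips and Sanger sequence c.1678C>T. Use only mice showing C alone on the coding strand, for both libraries and breeding. Image new litters by OCT at four and six weeks for severe outliers your panel misses. This is known from one colony, so let your genotypes decide.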